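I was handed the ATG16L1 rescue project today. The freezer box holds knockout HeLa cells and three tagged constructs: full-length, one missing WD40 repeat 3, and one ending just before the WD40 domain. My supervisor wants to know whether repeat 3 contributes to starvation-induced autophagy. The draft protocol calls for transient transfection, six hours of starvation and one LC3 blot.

What would a blank lane tell me? Very little about repeat 3, since removing any repeat breaks the seven-bladed ring. I should expect knockout-like LC3-II, worse than with the whole domain gone, and bafilomycin cannot preserve what was never made. That outcome would suggest interference from the remnant.

The six-hour harvest also bothers me, because the truncation could start hours late and still look respectable by then. I will make expression-matched stable lines, check the full-length rescue against parental cells, and include the knockout. Harvests go at 0, 1, 3, 6 and 12 hours, with flux taken as loading-corrected LC3-II in bafilomycin minus its drug-free partner.

Resting turnover could be poor too. I need 18 hours of azidohomoalanine labeling, a two-hour chase and a reading 12 hours later, comparing retained label directly across unstimulated lines.

FIP200 binding may vanish although its site survives, so I will probe pull-downs for FIP200, WIPI2 and ATG5 before and after starvation. The literature is thin on repeats and divided on the truncation, so my own cells must settle this.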